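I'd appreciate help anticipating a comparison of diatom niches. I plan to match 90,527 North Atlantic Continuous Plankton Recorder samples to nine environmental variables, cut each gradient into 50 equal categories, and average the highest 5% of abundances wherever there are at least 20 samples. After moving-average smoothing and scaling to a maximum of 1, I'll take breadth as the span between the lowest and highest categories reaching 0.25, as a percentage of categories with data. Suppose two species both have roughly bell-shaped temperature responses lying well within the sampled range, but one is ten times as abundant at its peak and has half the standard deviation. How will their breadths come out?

The more abundant species will have about half the temperature breadth of the other. Scaling each curve to a maximum of 1 removes the tenfold difference in height, leaving only width. A Gaussian curve exceeds 0.25 over about 3.3 standard deviations, and both species share the same denominator of categories with data.

The cutoff is arbitrary, but changing it would not alter this comparison. At 0.1 the span is about 4.3 standard deviations and at 0.5 about 2.4, so both breadths change by the same factor. Binning and smoothing may widen the narrower curve proportionally a little more, putting the ratio slightly above one half.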